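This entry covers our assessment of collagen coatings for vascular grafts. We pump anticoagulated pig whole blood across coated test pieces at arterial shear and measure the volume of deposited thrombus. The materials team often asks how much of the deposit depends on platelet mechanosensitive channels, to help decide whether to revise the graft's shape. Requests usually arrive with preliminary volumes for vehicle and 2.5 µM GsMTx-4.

Always make this estimate with P2X1 blocked. GsMTx-4 at this dose reduces human platelet P2X1 calcium responses by about 40%, and this ATP-gated channel promotes thrombus growth in whole blood. The preliminary pair may thus overestimate the role of mechanosensing.

1. Validate the drugs in pig platelets, because the human figure is rough and may not transfer. Use washed, Fura-2-loaded cells with external calcium and 0.32 U/mL apyrase to keep P2X1 responsive. Require 1 µM NF449 to abolish the response to 10 µM α,β-methylene ATP, since partial blockade leaves activity for GsMTx-4 to inhibit. Test GsMTx-4 here too.

2. Prepare four solvent-matched aliquots per animal: vehicle (C), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N), and both (NG). Give GsMTx-4 thirty seconds before perfusing over identical pieces. Pairing keeps animal variation out of the drug comparison.

3. Measure volumes and compare NG with N. This is the essential step, because P2X1 is inactive in both. A lower NG shows that GsMTx-4 acts elsewhere.

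4. Record 100 × (1 − NG/N) and 100 × (N − NG)/C for each animal. State the denominators, since the first uses P2X1-blocked volume and the second uses untreated volume. Do not label departures from the two-arm estimate as purely off-target, because pathways can overlap and NF449 leaves a smaller deposit to inhibit.

5. Investigate whenever N matches C, as P2X1 may have desensitised or the NF449 may have failed. Take particular care with recalcified citrated blood, because the expected behaviour is based on PPACK anticoagulation.

6. Test collagen-induced aggregation in a stirred suspension. GsMTx-4 should spare it if its effect depends on shear.

7. Give the materials team the result as the P2X1-independent, GsMTx-4-sensitive component. Naming Piezo1 as the cause would require genetic support.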